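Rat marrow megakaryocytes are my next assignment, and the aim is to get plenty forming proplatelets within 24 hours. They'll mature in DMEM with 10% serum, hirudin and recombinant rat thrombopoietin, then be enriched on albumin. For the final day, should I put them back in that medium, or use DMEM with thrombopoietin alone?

A species mismatch in the cytokine would be the obvious fear, but ours is the rat protein.

The real choice is whether to keep encouraging growth once growth has done its job. A process tied to one cell cycle phase may get less opportunity when cells are continually urged onward. In mice, proplatelets emerge almost entirely in G1, and serum seems to stop mature cells from staying there. If rats are similar, the first option would cost me yield and make the cultures look immature.

Mouse cells moved out of serum immediately after enrichment can form proplatelets more often, even marrow cells given no hirudin. Findings vary between labs, and for rats this is only a suspicion.

I favour the second option, subject to a test. I'll mature the cells in serum, wash gently without it after the gradient, and resuspend straight away in warm, serum-free DMEM. Half of each of three preparations will get complete medium instead, with thrombopoietin matched. I'll keep the switch if viability holds and the absolute number of proplatelet-bearing cells rises.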